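When you use omeprazole or a related drug to modify protein cysteines at neutral pH, don't count on dithiothreitol (DTT) to undo the reaction. With purified Giardia triosephosphate isomerase (the C202A variant) and 1 mM unacidified drug at pH 7.4 and 37 °C, 5 mM DTT halts further inactivation but restores neither activity nor free thiols. Assuming the familiar gastric mechanism, a disulfide that DTT cleaves, would lead you to expect recovery that does not come, or to wrongly rule out cysteine modification when rescue fails.

The adduct probably resists DTT because it is not a disulfide. One possibility is a thioether at carbon 2 of the drug's benzimidazole ring, although a disulfide buried beyond DTT's reach is not excluded. Acid-activated drug does form disulfides with this enzyme. Skipping acid activation is therefore a possible reason for the resistance, but not an established one. Running unacidified and acid-activated drug side by side at the same final pH will settle whether it matters for your protein.

Whatever the bond, measure reversibility directly. Add 5 mM DTT to aliquots at about 75%, 50% and 20% residual activity, and follow them beside DTT-free and drug-free controls. Count only a rise in activity as reversal. A plateau means that inactivation has merely stopped.

Also count free thiols before and after 15 minutes with 5 mM DTT, relative to identically handled drug-free protein. Spin out any precipitate, desalt to remove free drug and DTT, and assay the soluble protein with 1 mM Ellman's reagent in 5% SDS. If activity has not returned, run the reduction both with and without denaturant. Thiols that return in both cases suggest that the adduct comes off but leaves lasting damage. Thiols that return only with denaturant suggest a buried disulfide. Thiols that stay blocked in both support a non-disulfide modification, without identifying the bond.

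The resistance holds for omeprazole and some close analogues on this enzyme. Don't assume that it carries over to other proteins, other drugs of the class, lower doses or cells.

Excess DTT still works if you only need to stop the inactivation, and a disulfide remains the expectation for acid-activated drug. If DTT restores both activity and thiols under your conditions, treat the modification as reversible, whatever the drug's pH history. If it restores neither, treat the protein as still modified, and don't build a rescue experiment or a drug-removal step on DTT.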